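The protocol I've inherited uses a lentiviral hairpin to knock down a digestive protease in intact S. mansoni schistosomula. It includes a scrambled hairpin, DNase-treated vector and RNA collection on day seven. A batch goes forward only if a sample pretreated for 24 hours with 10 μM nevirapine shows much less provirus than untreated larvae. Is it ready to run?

Nonspecific effects of the vector are the obvious worry, and the scrambled hairpin covers those.

The acceptance rule is shakier, since it relies on a chemical working within a living organism. If that chemical never engages its target, success and failure both read as no change. Here I'd be discarding transduced batches before ever measuring their RNA.

I should expect just that. In these larvae, antiretrovirals leave provirus at about the untreated level despite sequence evidence of integration, even when the drug needs no activation. The evidence is limited, and exclusion or export is only a proposed reason.

I'll rewrite the rule before starting. Active vector must clearly exceed a matched dose heated at 65°C for two hours, whose early and late cDNA should be near background at 24–48 hours. I'll confirm integration through junction reads containing the vector end and at least 30 uniquely mapped worm bases. Batches meeting those criteria go on to the knockdown assay, whatever nevirapine does.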